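A tetramer is a four-armed probe that picks out T cells by gripping their receptors. After vaccination against a self antigen, it can find fewer specific cells in a tumour than a cytokine test does. The impaired cells probably have too few receptors, or too weak a grip, to hold it.

Now consider microglia, the immune cells of the brain, which we collect by their surface marker CD11b. If they develop without the actin regulator Arp2/3, a subset loses much of that marker. We don't know why, but those easily discarded cells are the most abnormal.

The mechanisms may differ, yet in both cases being altered makes a cell harder to find.

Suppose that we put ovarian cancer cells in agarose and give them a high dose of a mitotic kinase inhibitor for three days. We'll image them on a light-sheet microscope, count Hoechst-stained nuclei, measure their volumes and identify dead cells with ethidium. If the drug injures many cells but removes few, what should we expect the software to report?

Notice that we're asking the injured part to announce the cell's presence. Wherever we do that, the worst cases may never answer. Hoechst is our tetramer, and the segmentation threshold is our sorting gate. If staining fails, expect too few cells, with misleadingly mild damage among those measured. If bright fragments predominate, the count could even rise.

We have to test which happens here. We do know that high-dose FDI-6 can leave about half of renal carcinoma cells without a Hoechst-visible nucleus. That loss is unexplained, and ethidium may give no warning. So load the cells with 2 µM calcein-AM for 30 minutes, outline their bodies without using nuclei, and add the dead cells. Only then look inside. Vehicle gels should have almost no bodies lacking nuclei. For every gel, report how many cells there are, and what fractions have intact, fragmented and undetectable nuclei.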